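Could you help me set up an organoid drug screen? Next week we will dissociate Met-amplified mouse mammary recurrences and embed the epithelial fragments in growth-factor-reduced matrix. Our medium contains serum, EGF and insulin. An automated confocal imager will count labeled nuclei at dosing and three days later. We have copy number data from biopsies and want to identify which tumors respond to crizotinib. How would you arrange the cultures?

Add 250 ng/mL hepatocyte growth factor (HGF) when you first embed the fragments, reserving some wells without it. Amplified cells may still need this stromal ligand despite your supplements, and organoids that scarcely grow can appear drug-insensitive.

At screening, cross HGF or no HGF with vehicle or 500 nM crizotinib. Compare log2(final nuclei/starting nuclei) within each medium, and never call resistance against a static control. Support is limited and reports from different labs conflict, so use the two vehicle groups to check your own organoids' requirement.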